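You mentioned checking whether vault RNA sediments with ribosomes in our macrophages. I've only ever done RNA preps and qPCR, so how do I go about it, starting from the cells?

Run lysate through a sucrose gradient and measure vault RNA across the fractions by qPCR. Have an experienced ultracentrifuge user help with your first run.

1. Treat 10 to 20 million cells per gradient with 100 µg/mL cycloheximide for five minutes, then scrape into cold PBS containing it.
2. Lyse for ten minutes on ice in 500 µL of 20 mM Tris pH 7.5, 100 mM KCl and 5 mM magnesium chloride, plus 1% Triton, 1 mM DTT, cycloheximide and RNase inhibitor.
3. Clear at 12,000 g for ten minutes and save 10% as input. Give a matched lysate 30 mM EDTA to dissociate ribosomes.
4. Layer onto 10 to 50% sucrose in detergent-free buffer, replacing magnesium with EDTA for the control. Spin in an SW41 at 36,000 rpm for two hours at 4°C.
5. Collect twelve fractions while recording absorbance at 254 nm. Add equal spike-in RNA to each and extract with TRIzol LS, diluting dense fractions first so the phases separate properly.
6. Reverse transcribe with random or specific primers, since vault RNA lacks a poly(A) tail. Plot spike-corrected percentages per fraction for vault RNA, 18S and actin.

Vault particles themselves sediment at about 150S, among the light polysomes, so save some of each fraction for a major vault protein blot. RNA that shifts with ribosomes after EDTA, independently of that protein, supports ribosome association.

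Loosely bound RNAs can fall off ribosomes in gradients. Vault RNA may not, but before accepting a negative, try fixing cells with 0.5, 1 and 2% formaldehyde for ten minutes at room temperature. Quench with glycine, sonicate to lyse, and treat fractions with proteinase K and heat before extraction. Check that an unrelated small RNA stays on top.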